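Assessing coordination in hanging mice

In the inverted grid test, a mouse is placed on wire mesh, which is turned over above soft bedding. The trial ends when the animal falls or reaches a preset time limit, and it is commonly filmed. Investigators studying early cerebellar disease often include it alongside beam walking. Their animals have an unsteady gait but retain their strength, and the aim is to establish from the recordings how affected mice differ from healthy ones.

The informative difference may lie in how the animals spend their time. Healthy mice roam and occasionally hang by the forelimbs alone. Ataxic mice seldom surrender hindpaw support, and instead halt briefly. Treating every release as failed grip can thus reverse the ranking of the groups, while fall latencies remain alike.

A blinded observer should count occasions when the hindpaws leave and the forepaws hold, provisionally interpreting higher counts as better function. Missed grasps, grip loss causing an immediate fall, and forelimb releases are recorded separately. The number and summed duration of immobile episodes are read as impairment. Because these halts often last less than 3 s, a minimum of about 1 s is tried and fixed on coded pilot recordings. Where hanging times differ, scores are divided by time on the grid.

This interpretation has a narrow evidence base. Each measure's direction should be checked by Spearman correlation with beam performance within each genotype. Fatigue and low exploration can produce similar scores, and in markedly weak animals dangling may indeed mean impairment.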